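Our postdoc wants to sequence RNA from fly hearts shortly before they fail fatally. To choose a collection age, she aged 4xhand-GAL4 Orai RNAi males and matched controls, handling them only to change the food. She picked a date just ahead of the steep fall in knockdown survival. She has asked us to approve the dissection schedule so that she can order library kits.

That date probably comes too early. Driving Orai RNAi with 4xhand-GAL4 also injures wings, likely through the wing hearts, and the associated deaths can more than double the apparent cardiac loss of lifespan. Controls with healthy wings cannot account for this. Before ordering, she should cut both wings off all flies, controls included, on their eclosion day, and schedule dissections from the new survival curve. Flies for sequencing need the same treatment. Because the evidence is sparse, she should also check the deficit with wing-sparing tinC-GAL4.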